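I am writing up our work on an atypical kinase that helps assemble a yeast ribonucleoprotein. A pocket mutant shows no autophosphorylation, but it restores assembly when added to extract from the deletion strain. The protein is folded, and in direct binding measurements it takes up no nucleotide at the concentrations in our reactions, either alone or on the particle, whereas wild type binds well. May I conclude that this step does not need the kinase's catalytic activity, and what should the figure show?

Rescue is normally read as showing that catalysis is dispensable, which can mislead when a mutant still splits one ATP and holds on to the products. That requires ATP binding, however, and your mutant binds none even on the particle. The normal reading therefore stands.

Plot assembled/(assembled + unassembled) for deletion extract alone, with wild type and with mutant, using matched protein amounts and independent replicates. Put the binding data alongside, and state that assembly under these conditions requires neither ATP binding nor catalysis by this kinase.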